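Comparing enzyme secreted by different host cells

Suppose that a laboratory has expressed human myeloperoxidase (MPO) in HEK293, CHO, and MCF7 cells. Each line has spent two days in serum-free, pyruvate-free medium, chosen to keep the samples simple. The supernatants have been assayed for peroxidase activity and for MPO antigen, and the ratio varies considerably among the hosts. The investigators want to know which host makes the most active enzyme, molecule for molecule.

These ratios cannot settle the question. Cells and illuminated medium produce hydrogen peroxide, which irreversibly inactivates secreted MPO without hiding it from an ELISA. The loss varies enough among lines to reverse their ranking, and leaving out serum and pyruvate probably increases it. Because the damage occurs in the incubator, the cultures must be repeated with catalase present throughout conditioning.

Grow each host in complete medium with catalase, shielded from light. Begin near 0.5 µM, which is tolerated but is not an established optimum. Titrate in every host and adopt one dose at which specific activity has leveled off in all three. Include catalase-free cultures to reveal the loss, and untransfected cells with catalase to establish background. Renew the medium and catalase every 24 hours, and either analyze the two harvests separately or pool them identically.

At harvest, add 50 nM catalase and 1 mM PMSF, centrifuge away debris, and store at −80°C. If the enzyme is too dilute, mix about 7 mL with an equal volume of pH 7.3 buffer containing catalase. Bind it to 50 µL of SP-Sepharose, wash with 200 mM NaCl, elute with 1 M NaCl, and dialyze.

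The medium cannot be assayed directly, since catalase consumes the assay's peroxide and serum interferes. Capture the MPO on high-binding plates coated with 2 µg/mL polyclonal antibody, wash, and develop with TMB for 30–45 minutes. Run the ELISA in separate wells, as the activity reaction can destroy antigen. Calibrate both with the same purified MPO, at roughly 4–250 ng/mL for activity and 0.5–30 ng/mL for antigen.

Relative specific activity (%) equals 100 × active MPO / total MPO, and protected samples should approach the standard. A gap between hosts that closes with catalase reflects peroxide exposure. Only one that remains at saturating catalase suggests different enzymes.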